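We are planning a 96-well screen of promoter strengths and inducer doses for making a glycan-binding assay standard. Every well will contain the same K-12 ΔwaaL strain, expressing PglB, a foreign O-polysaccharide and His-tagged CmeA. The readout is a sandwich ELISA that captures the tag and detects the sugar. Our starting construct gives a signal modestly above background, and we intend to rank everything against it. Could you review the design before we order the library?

Add one measurement before ordering. Your ELISA ranks wells without showing how much carrier stays bare, so it could miss a limit shared by the entire plate. One candidate is the host's leftover O-antigen cluster, which can depress foreign glycosylation even though the strain lacks both native O-antigen and WaaL.

Run the starting construct on an unsaturated anti-His blot. After background correction, divide the whole ladder by the combined ladder and unmodified signals. Use glycan serum and a PglB-free control to establish which bands count.

If most of the CmeA is glycosylated, proceed with your present host. PglB systems can perform well with the native genes retained.

If the share is small, confirm glycan synthesis in a ligase-positive strain, then build a derivative lacking wbbH through wbbL. Keep wecA and any other enzyme the pathway requires. Compare the two hosts with the same plasmids and induction, judging conversion alongside purified conjugate sugar per litre. The benefit can be large with PglL and O2 galactan, but it is not established for your combination.

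Screen in the better host, and include PglB expression levels, since too little enzyme also causes poor transfer.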